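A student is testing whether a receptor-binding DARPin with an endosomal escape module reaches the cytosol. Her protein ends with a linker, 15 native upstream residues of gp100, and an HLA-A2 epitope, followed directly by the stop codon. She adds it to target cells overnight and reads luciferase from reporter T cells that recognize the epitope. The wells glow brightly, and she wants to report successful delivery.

**1. Does the light establish cytosolic entry?**

No. The epitope already has its final C-terminus, so it may load surface HLA while still attached to the carrier. The upstream flank does not prevent this. Much of the signal could come from protein that never entered a cell.

**2. What should she build instead?**

She should keep the upstream flank and continue the native gp100 sequence for 13–16 residues beyond the epitope. This tail blocks outside loading and makes presentation depend on a proteasomal cut in the cytosol. Tails under seven residues also block loading, but can abolish real presentation, probably because they are removed poorly.

**3. How should she choose and check the replacement?**

These lengths rest on one epitope and one antibody platform, so she should screen several. She can incubate targets with 0.2–1 µM fusion for 3 hours at 4 °C and, separately, 18 hours at 37 °C, keeping the strongest construct that is positive only when warm. An escape-deficient version and receptor-negative HLA-A2 cells should both give background.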